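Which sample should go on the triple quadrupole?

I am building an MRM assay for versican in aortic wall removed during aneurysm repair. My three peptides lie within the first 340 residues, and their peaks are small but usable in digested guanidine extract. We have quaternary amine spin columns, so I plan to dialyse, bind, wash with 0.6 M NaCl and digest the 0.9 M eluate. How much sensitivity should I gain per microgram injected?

All three peptides sit in G1, the N-terminal domain that proteases cut free in aneurysmal wall. Expect them to get weaker. Your spin column, like DEAE, retains versican at high salt through its glycosaminoglycan chains. Cleaved G1 fragments lacking chains, such as versikine, will leave during loading or washing.

At equal loading and comparable response, signal changes by about f/p, where f is the recovered share of molecules containing your peptide and p is that of total protein. Plenty of background survives, with proteoglycans overall gaining only about threefold on DEAE, and the loss of G1 can outweigh the cleanup.

Run your existing assay on the unfractionated extract. If chain-bearing forms also interest you, try C-terminal G3 peptides in the eluate, where they tend to rise. Report them separately, since pooling the domains can hide both changes.

The evidence is limited and gives no figure for your peptides or resin. Split a few extracts, deglycosylate and trypsinise input and eluate identically, and inject equal amounts. Blot the wash too, where versikine should turn up.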